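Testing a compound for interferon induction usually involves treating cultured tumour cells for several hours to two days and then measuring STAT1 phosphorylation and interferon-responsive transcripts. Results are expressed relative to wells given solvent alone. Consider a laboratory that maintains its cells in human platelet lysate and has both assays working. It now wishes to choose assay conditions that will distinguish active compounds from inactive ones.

A solvent control accounts for the solvent, but it cannot reveal stimulation by the medium. In glioblastoma cells, platelet lysate can activate IRF3 and STAT1 and increase IFN-β and MxA expression, and signalling persists at 2.5%. When a compound adds signal S to baseline B, fold change is 1 + S/B. Tripling B would therefore reduce a tenfold response to fourfold. Primed cells might instead overreact.

The remedy is to transfer cells to heparin-free medium with 10% fetal bovine serum (FBS), keeping a lysate culture alongside. Two or three passages are a reasonable start, although the recovery time is unknown. Unstimulated cells are then compared at equal density and at the assay timepoints for phospho-STAT1, total STAT1, IFN-β and MxA. Transcripts from three independent cultures are calculated as 2^(−ΔΔCt) against the FBS vehicle. If the lysate medium contains heparin, an FBS plus heparin condition is included.

Screening proceeds in FBS once the baseline is low and stable and the cells respond to interferon and transfected poly(I:C). Because the evidence is limited, lysate remains acceptable where this comparison shows equally quiet, similarly responsive cells.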